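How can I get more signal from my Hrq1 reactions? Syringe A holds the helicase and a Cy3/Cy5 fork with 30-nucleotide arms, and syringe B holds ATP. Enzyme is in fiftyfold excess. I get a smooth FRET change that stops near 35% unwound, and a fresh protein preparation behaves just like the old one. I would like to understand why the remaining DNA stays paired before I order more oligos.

The usual first move is to add an unlabeled strand to stop reannealing. That strand can also soak up helicase, and it leaves a potentially twofold effect untested: Hrq1 can reach a much higher plateau when it waits with ATP instead of DNA.

**Move the enzyme into the ATP syringe, with magnesium, and shoot it against the fork.** Run your present arrangement alongside. Hold both for five minutes at 37 °C and match the final mixtures. I would use 2 nM fork, 100 nM Hrq1, 10 mM magnesium and 2 mM ATP.

Fit both with F(t) = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], or one term if that suffices. Look at the rates and especially A1 + A2. If the total rises, and an ATPase-dead mutant shows no such rise, your old endpoint was not the enzyme's limit. If nothing changes, go after reannealing, inactivation and exhausted ATP.

Afterward, work through these checks:

- Try several waiting times and ATP levels. Going above 2 mM can hurt. Estimate what burns off beforehand as basal kcat × enzyme concentration in the syringe × time.
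- Test gel-filtration fractions separately. ATP can dissociate oligomers, but even purified monomer can improve, so a clean monomer peak is no reason to skip the swap.
- Alter each arm. Expect a longer 3′ arm to help and loss of the 5′ arm to hurt.
- Give preloaded enzyme ATP together with excess single-stranded trap to see how much unwinding survives without rebinding.

Quote your yields with order, fork and turnover regime. The swapped reaction includes a binding step, so it won't replace preloaded single-turnover work. Why it helps is unresolved, reannealing could still cap it, and any other helicase would need its own comparison.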